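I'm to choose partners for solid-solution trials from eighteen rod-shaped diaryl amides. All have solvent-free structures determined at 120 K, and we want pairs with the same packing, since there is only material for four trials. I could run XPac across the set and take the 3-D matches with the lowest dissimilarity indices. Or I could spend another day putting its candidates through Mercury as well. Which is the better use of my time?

Ranking by that index means trusting a score whose program also chooses what gets scored. Whenever a comparison may leave out what doesn't fit, excellent agreement can describe just a fraction of the object, because the remainder costs it nothing.

XPac looks for any shared periodic arrangement. Every second molecule still makes a pattern that repeats in three dimensions, so it can report a 3-D construct, with a low index, while half the crystal differs. I could spend our material on pairs that are much less alike than they appear.

Mercury would expose those skipped neighbours, but it has its own blind spot. With rods like ours, its default 15 molecules can lie within one double layer, and all match however the next layer sits.

So I'll take the extra day, and change the default. First I'll inspect each 3-D construct for omitted molecules. Then I'll overlay at least 20 molecules, or 30 for the longest compounds, allowing molecular differences and starting with tolerances of 20% and 20°. I'll view each cluster and enlarge it if it hasn't left the double layer. A pair goes on my list as isostructural only if its construct includes every molecule and the larger cluster overlays completely.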